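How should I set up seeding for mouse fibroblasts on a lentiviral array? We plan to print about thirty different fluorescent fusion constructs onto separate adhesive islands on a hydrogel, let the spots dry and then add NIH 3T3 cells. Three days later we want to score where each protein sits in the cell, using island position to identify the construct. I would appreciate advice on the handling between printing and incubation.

An array image gets its labels from the print map: cells take up vector on an island, and you assume they express what was printed there. With HEK293 cells on dried lentivirus over fibronectin islands on polyacrylamide, routine rinses before seeding or after attachment increase mixing between islands. For your fibroblasts and gel, treat that as a risk to test first.

Make replicate dishes in one print run, with red and green vectors on adjacent islands and some islands left vector-free. Keep one group unrinsed: seed directly, try 30 minutes at room temperature for attachment and incubate in the same medium. Rinse a second group before seeding and a third after attachment.

After two to three days, measure the fraction of wrong-colour cells on printed islands and of fluorescent cells on vector-free islands. Similar, low fractions mean rinsing is not a detectable problem. High fractions throughout suggest printing carry-over, vector release or relocating cells, which you should address before screening.

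Adopt a rinse for the thirty constructs only if it beats the unrinsed group.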